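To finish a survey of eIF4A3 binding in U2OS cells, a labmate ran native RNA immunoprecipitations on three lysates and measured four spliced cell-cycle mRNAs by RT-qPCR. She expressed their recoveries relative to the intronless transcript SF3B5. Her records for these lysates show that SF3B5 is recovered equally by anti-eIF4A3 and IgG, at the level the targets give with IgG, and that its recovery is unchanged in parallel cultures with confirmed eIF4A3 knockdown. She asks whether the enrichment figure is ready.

Divide each target's percent input by that of SF3B5 from the same IP, just as she has done. Each percent input should come from 100 × f × 2^(Cq_input − Cq_IP), with f being the volume saved as input over the volume immunoprecipitated. She can then plot the mean and spread of the log ratios from her three lysates.

This calculation goes wrong when the reference is itself bound. That is a real possibility for intronless mRNAs, which collectively crosslink to eIF4A3 and Casc3, and it would shrink every target's value by about the reference's own enrichment.

Her records settle the matter. SF3B5 comes down no better with the specific antibody than with IgG, and removing eIF4A3 makes no difference to it. There is no detectable specific signal to divide out, so the figure can go ahead, with the underlying recoveries reported alongside it.

Because intronless references behave differently from one lab to another, she should repeat those checks if she changes cell line or adds crosslinking. The present data need no reanalysis.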